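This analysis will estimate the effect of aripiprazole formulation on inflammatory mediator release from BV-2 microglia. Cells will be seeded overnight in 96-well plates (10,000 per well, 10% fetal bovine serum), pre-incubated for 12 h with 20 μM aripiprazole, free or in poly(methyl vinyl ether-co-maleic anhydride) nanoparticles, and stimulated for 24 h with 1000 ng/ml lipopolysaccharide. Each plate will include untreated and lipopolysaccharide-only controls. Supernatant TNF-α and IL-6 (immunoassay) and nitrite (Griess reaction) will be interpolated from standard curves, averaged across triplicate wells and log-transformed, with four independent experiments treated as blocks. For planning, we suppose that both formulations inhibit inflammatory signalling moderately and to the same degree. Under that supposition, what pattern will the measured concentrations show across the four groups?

The readouts are concentrations per well, and 20 μM aripiprazole for 36 h is a substantial exposure, so a loss of cells could resemble reduced secretion. However, aripiprazole binds strongly to albumin, and 10% serum should keep its free concentration well below the nominal dose. Modest slowing of growth would deepen the apparent inhibition without reordering the groups. Changing the pattern would take extensive killing or markedly unequal toxicity, and neither is expected with matched doses in serum and a generally well-tolerated polymer.

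We therefore expect TNF-α, IL-6 and nitrite to be lowest in untreated wells, highest with lipopolysaccharide alone, and intermediate and similar with the two formulations. The percentage reduction need not be the same for all three mediators.

Each formulation will be compared with lipopolysaccharide alone within experimental blocks, and the log differences will be reported as concentration ratios with 95% confidence intervals. Both ratios should fall below one. The nanoparticle-to-free-drug ratio should lie near one, with its interval showing how large a formulation difference remains compatible with the data.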